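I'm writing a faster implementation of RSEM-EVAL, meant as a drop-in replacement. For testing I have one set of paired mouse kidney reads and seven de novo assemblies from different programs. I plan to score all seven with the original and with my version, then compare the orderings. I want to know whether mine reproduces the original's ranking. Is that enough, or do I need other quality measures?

RSEM-EVAL alone is the right measure here. Relying on it becomes a problem when someone is choosing an assembly to use. In model animals and plants it favors complete assemblies even with heavy duplication, whereas TransRate favors lean ones even with fragmentation, and their average rankings are nearly opposed. That varies between labs, so people making such a choice should check both on their own candidates.

Your goal, however, is to reproduce the original's ranking, which makes that score the very quantity of interest. If the original puts a duplicated assembly first, a faithful replacement must do so too. TransRate or gene recovery counts could not tell you whether your code is correct.

Give both implementations identical reads, assembly files and parameters. Compare the raw scores for each assembly as well as the order, since matching ranks can conceal numerical errors. Where a pair swaps places or values diverge, inspect the score's component terms to locate the difference. Go ahead with the comparison as you designed it.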